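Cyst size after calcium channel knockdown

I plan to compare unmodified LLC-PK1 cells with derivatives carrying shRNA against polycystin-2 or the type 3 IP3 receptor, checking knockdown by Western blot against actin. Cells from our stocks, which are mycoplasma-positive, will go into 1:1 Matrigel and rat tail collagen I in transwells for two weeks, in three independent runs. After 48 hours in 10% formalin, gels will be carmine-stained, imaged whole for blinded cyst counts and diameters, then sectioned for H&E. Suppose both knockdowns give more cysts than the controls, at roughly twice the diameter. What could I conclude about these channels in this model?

Each cyst you count starts from cells that must survive embedding, divide, polarize and secrete fluid for two weeks, and mycoplasma accompanies them throughout. It can deplete arginine and other nutrients and alter proliferation, apoptosis and signalling, all of which set cyst number and size. Having every line infected doesn't make this cancel. Separately selected and passaged derivatives can carry very different loads, and reducing calcium release may itself change the response to infection. Twice the diameter means roughly four times as many cells in a similar wall, or only two extra doublings in a fortnight. Infection could plausibly produce that difference, and neither an actin-normalized blot nor H&E would reveal it.

Agreement between the knockdowns is also less reassuring than it looks, because both went through shRNA delivery and presumably selection, while your controls did not. At the final step, small cysts are the ones most easily missed in a whole stained gel, so faster growth alone can raise the count. Number and diameter may therefore be one effect seen twice.

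You could conclude that these infected derivatives form larger and more numerous visible cysts than the infected parent, but you couldn't attribute that to either channel. A role in restraining cyst growth is plausible, particularly for polycystin-2, but establishing it here needs clean cultures. Rederive the lines from mycoplasma-negative cells alongside a non-targeting shRNA control, and test before embedding and at harvest. If the phenotype persists, and holds with a second hairpin or is reversed by rescue, you can conclude that the channels limit cyst growth in this model.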